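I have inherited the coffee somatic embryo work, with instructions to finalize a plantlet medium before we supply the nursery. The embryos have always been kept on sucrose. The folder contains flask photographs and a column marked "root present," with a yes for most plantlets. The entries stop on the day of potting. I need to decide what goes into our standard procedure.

The usual choice would be to carry sucrose forward and approve it on rooting percentage, but that gives a frail root the same credit as a sturdy one. A sugar that suits multiplication may produce plantlets that fail in soil. Black pepper is my warning: conversion on sucrose can cost about half the plants at hardening, whereas glucose gives thick taproots and few deaths.

That does not establish what coffee needs, since some species prefer sucrose or maltose. I will leave multiplication alone and compare those two with glucose during conversion, each at 30 g/L in at least three flasks. Embryo stage, basal medium and hardening will be identical.

I will count starting embryos, grade taproot thickness, branching and glassiness, and keep flask labels on the pots. Our procedure will use whichever sugar maximizes conversion fraction times survival fraction. The nursery's order divided by that product gives my embryo requirement.

Equal weights supply nearly twice as many glucose molecules as sucrose molecules, so I would need equimolar controls to separate out osmotic effects.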